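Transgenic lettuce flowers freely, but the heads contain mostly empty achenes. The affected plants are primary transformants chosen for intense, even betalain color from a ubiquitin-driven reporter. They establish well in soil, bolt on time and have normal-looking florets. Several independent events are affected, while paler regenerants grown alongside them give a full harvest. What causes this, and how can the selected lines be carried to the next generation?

The likeliest cause is male sterility from the reporter itself. Choosing the deepest color selects for the highest expression, and heavy betalain production appears to impair lettuce pollen even when it looks normal, perhaps by diverting tyrosine. Tissue culture can also produce poorly fertile polyploids, but that would hardly follow color across independent events. The fertile neighbors argue against heat or general growing conditions.

The most promising rescue is wild-type pollen on the red plants, starting as early in flowering as possible. As heads open in the morning, wash the pollen off the emerging stigmas, let them dry, and pollinate 20 to 30 heads per plant. Tag them and harvest about two weeks later, planning on tens of seeds per line. Cross some heads the other way as a test. If only red mothers produce hybrids, the pollen is at fault. If only wild-type mothers do, maintain the line through pollen instead. Alexander staining will reveal aborted pollen the same day, and flow cytometry can check ploidy if both directions fail.

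Meanwhile, keep each event alive as side shoots in culture, and thresh every head, since a few plump achenes are enough to continue. Sow these on moist paper at 18 to 20°C.

The problem may return, and homozygotes may be hard to recover, so be prepared to maintain hemizygotes and also advance paler events with adequate expression of the gene of interest. If none qualifies, rebuild with the reporter under a weaker promoter (Arabidopsis ubiquitin 10 is milder than lettuce ubiquitin) or one with little floral activity.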